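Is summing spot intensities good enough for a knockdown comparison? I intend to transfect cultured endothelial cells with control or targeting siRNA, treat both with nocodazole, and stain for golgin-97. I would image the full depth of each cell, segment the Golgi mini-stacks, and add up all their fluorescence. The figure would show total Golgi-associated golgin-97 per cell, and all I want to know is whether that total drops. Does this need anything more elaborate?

Summing is the right approach here. The complication with this preparation comes when people want the number of mini-stacks or the amount in each. Nocodazole can leave the stacks paired in endothelial cultures, so counting one per spot gives too few stacks with too much signal apiece. Labs don't all get the same result, which is why those measurements call for a length-versus-intensity check in your own cells and a closer look at any apparent pairs.

Your figure shows a whole-cell total. Two neighboring stacks add the same fluorescence to it whether the software draws one outline or two, and you never divide by the number of outlines.

Stain the control and knockdown samples together, keep the acquisition settings fixed, and stay below saturation. Subtract background and check that your segmentation still captures dim spots, ideally by making the mask from a second Golgi marker. Then add up the golgin-97 signal in each cell and compare the groups over independent transfections.

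Plot those totals as they are, with no pairing correction.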